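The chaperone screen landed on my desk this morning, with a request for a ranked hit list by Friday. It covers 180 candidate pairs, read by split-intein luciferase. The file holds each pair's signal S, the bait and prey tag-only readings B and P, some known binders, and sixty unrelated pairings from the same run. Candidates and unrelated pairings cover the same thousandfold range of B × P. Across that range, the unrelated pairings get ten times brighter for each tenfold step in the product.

Raw light won't do, because it would reward whichever proteins are most abundant. My default is to divide by B × P, so I should consider whether anything here argues against it.

Division goes wrong when background grows more slowly than that product. The denominator then outruns the background, abundant binders sink, and scarce non-binders rise. In that situation I would need to score candidates against a log-log line fitted to negatives. Here, though, the unrelated pairings rise tenfold for every tenfold step. That is a slope of one, exactly what division assumes, and it holds in the same run over the range I need. A fitted line would give essentially the same order, so I'll use the ordinary ratio.

1. I'll look over the replicates for failed wells and saturated readings, and make sure that each pair is matched to the correct tag-only controls.
2. I'll compute R = S/(B × P) for candidates, known binders and unrelated pairings alike.
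3. I'll divide every R by the median R of the unrelated pairings. This leaves the order unchanged and lets colleagues read the values as fold over background.
4. I'll rank from the top down and draw the hit threshold at the 95th percentile of the unrelated pairings, which should give roughly 95% specificity.
5. I'll count how many known binders clear that threshold, to give a sense of how much the screen misses.

The table for Friday will show S, B, P, fold over background and replicate spread for every candidate. I should mention that, with this many candidates, a handful could pass by chance, so the leading pairs need confirmation by an independent binding assay. I'll describe those below the threshold as undetected, because an awkward tag position can hide a real interaction. Nothing calls for extra plates before I start.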